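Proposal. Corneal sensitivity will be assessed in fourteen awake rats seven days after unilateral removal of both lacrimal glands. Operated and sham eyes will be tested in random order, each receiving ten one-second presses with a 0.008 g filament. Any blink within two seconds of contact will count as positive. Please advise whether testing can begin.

Review. Your window takes in both the stimulus and its removal. Where one figure absorbs opposing changes, they offset each other. In antibiotic testing, susceptible bacteria can shift their spectra in opposite directions and average out as apparently resistant.

Here the opposing changes are fewer blinks during pressure and more on release. Limited evidence indicates that at one week the second can outweigh the first, so you could report hypersensitivity in eyes whose pressure response has fallen.

Please revise before starting. Film the tip and lids, and define sensitivity as the percentage of presses where closure begins while the tip is touching. Tally new closures after removal separately, settling the window, perhaps half a second, on blinded pilot videos. Present the pressure, release-only and combined scores together.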